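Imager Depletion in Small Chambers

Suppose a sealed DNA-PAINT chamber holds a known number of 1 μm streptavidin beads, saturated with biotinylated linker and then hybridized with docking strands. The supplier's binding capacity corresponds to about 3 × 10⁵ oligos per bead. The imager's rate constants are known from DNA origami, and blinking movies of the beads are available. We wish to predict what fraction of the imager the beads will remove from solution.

First measure the accessible sites, because nominal capacity can overstate them a thousandfold. Expect hundreds per bead, although evidence covers only one product. Record whole beads with inclined illumination and astigmatism, and merge consecutive localizations into binding events. Simulate the recording for different site numbers N, and select the N that reproduces each bead's event count. At free imager concentration c, each bead holds Nc/(c + k_off/k_on) imagers on average. Sum over beads to calculate depletion, keeping the same origami on-rate throughout, since N depends on that assumption.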